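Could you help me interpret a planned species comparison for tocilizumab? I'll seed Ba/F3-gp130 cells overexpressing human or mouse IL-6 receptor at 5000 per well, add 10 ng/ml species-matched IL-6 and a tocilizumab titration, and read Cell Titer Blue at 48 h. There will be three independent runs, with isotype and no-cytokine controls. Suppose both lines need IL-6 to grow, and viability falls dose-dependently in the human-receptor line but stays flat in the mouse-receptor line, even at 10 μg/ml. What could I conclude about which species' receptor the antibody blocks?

Ba/F3-gp130 cells need the introduced receptor to respond to IL-6, so the no-cytokine controls tie growth in each line to the pathway being tested. The question is whether anything else in the wells could create the fall in one line or conceal it in the other.

The antibody brings an Fc region and traces of formulation ingredients such as polysorbate. At 10 μg/ml, a clinical stock is diluted roughly 2000-fold, leaving too little excipient to be plausibly toxic. There are no effector cells, and ordinary heat-inactivated serum supplies little complement activity. The isotype control covers general IgG effects, while the unaffected mouse-receptor line argues against toxicity from the preparation. Plastic will adsorb little antibody in serum-containing medium.

The medium and dye could instead hide inhibition. Carried-over IL-3 would bypass the receptor, but it would also sustain the no-cytokine wells, contrary to the supposed result. Resazurin can plateau in dense cultures and obscure a modest decrease, but it would not make strongly inhibited cultures look fully grown after a normal incubation.

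Finally, the cytokine differs along with the receptor, and excess IL-6 or receptor can shift an inhibition curve to the right. However, 10 μg/ml tocilizumab is about 70 nM, against roughly 0.5 nM IL-6, and far exceeds the receptor supplied by 5000 cells. Differences in ligand affinity or expression could conceal weak cross-reactivity, but are unlikely to erase all evidence of potent blockade. Species matching is also appropriate because mouse IL-6 does not effectively activate the human receptor.

The result would support the conclusion that tocilizumab blocks signalling through the human IL-6 receptor, with no detectable blockade of the mouse receptor at up to 10 μg/ml under these conditions. This agrees with its known species specificity, although the assay measures function and does not itself establish an absence of binding.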